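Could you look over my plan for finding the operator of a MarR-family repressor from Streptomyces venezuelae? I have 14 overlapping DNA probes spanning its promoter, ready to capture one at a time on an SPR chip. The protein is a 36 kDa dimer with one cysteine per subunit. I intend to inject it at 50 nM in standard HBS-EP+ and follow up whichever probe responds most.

Add fresh 1 mM DTT to both the running and dilution buffers before your first screen. HBS-EP+ has no reductant, and one cysteine per subunit is enough to join neighboring dimers through disulfides. Because SPR measures mass, oxidized protein could give large signals on all 14 probes and hide the operator. The evidence is thin and the mechanism inferred, so compare reduced and untreated protein yourself, particularly as some MarR proteins release DNA when oxidized.

Purify with 1 mM TCEP, but do not count on it after dilution. Inject 10, 100 and 1,000 nM protein, and include an unrelated probe. Occupancy is C/(C + KD), so 50 nM would leave a site with a KD of several hundred nanomolar mostly empty.

Express late, reference-subtracted responses as percentages of Rmax, where Rmax = captured DNA response × (dimer mass/probe mass) × 0.78. Values far above 100% suggest multimers or multiple sites.

If everything binds, repeat with pre-reduced protein before trying dilution, salt or competitor. Once a few probes stand out, truncate and align them to define the operator.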